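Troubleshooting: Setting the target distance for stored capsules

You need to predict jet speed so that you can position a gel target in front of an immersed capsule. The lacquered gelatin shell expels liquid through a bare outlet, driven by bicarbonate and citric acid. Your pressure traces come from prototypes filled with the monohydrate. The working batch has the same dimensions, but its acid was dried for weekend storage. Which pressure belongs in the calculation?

Most people would reuse the prototype pressure, since the outlet is unchanged. However, drying removes water that speeds gas generation, and wet gelatin apparently weakens during the delay. Pressure may fall by about 60%, cutting jet speed by over a third, because ideal speed is √(2 × pressure/density). That estimate is rough, so measure the working batch. To preserve speed over a weekend, remake it with undried acid, assembled and foil-sealed at 15–19% relative humidity. If dried acid is essential, protect the outlet with enteric polymer during pressurization, then remeasure.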